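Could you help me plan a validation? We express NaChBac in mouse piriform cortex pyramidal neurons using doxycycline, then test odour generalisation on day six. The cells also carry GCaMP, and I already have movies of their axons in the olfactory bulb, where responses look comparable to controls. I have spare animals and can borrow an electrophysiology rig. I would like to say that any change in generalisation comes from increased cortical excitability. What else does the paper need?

Most people would start by quantifying those axon movies, since terminals seem closest to output. However, over days of channel expression, axonal and dendritic calcium can recover while action potentials remain nearly absent. This is known for NaChBac in fly Kenyon cells. The channel excites some other neurons, so piriform needs its own test.

Put your effort into counting spikes on day six. Obtain somatic whole-cell recordings in vivo from roughly ten expressing neurons and ten from mice given the same doxycycline without the channel. Keep cells near −60 mV and inject one-second steps. Start with −40 to +100 pA in 10 pA increments, but expect to go considerably higher before your control pyramidal cells fire reliably.

Review the traces by eye, counting only brief, narrow spikes and listing plateaus longer than 100 ms separately. Plot firing rate against current, and compare maximum rate and input resistance. Similar resistance makes leaky recordings an unlikely reason for lost spikes.

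Next, confirm functional channel in voltage clamp by stepping from −100 mV to levels as high as +30 mV. Smooth with a 50 ms moving median, subtract the current in the final 100 ms, and measure the inward peak within the first 100 ms. Leak can obscure it, so repeat the analysis without your leakiest recordings. The 0.8 GΩ cutoff used for tiny fly neurons will not suit yours, so set one from your controls.

If the rig falls through, image odour responses in the piriform cell bodies on day six. Average ΔF/F across every labelled soma, whether it responds or not. This is also useful corroboration if patching succeeds.

You can claim increased excitability if the same current yields more spikes. If it yields fewer, the cells are suppressed, however large their plateaus or healthy their axonal signals. In that case, switch tools and put the new one through these same checks.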